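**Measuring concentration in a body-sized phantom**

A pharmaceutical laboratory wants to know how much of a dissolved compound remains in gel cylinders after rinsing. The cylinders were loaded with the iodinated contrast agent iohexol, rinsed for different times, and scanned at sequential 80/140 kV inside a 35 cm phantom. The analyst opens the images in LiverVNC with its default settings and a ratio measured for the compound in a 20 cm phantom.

First identify the material. LiverVNC's size correction overadjusts calcium, which at abdominal size is incompletely removed and reads about a fifth low in sequential scans, and can saturate in either direction in split-filter scans. Predicting such bias requires measuring the size trend, since ratios can rise with the former technique and fall with the latter.

Here the attenuating material is iodine and the ratio is head-sized, exactly as the software assumes. The analyst should leave the correction on, enter the 20 cm ratio, and read each cylinder's concentration from the iodine map.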